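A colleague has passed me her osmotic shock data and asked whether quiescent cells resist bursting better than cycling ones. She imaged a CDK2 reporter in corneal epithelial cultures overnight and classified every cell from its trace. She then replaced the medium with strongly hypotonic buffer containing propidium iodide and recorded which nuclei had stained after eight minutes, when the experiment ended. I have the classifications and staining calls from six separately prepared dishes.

Can I trust labels assigned beforehand? They mislead when a prolonged stress lets cycling cells slip into quiescence and survive under their old label. That takes hours, though, and this assay was over in eight minutes, so the cells were still in their recorded states. I'll keep her two groups. For each dish I'll calculate the unstained fraction of quiescent cells minus that of cycling cells, then report the mean difference and its confidence interval across the six dishes. That answers her question about immediate rupture.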